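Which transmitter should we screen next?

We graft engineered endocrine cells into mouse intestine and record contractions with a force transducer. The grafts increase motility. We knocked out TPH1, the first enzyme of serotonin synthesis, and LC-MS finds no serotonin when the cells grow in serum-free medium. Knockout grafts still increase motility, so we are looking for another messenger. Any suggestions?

Serotonin is still a candidate. Your cells retain the decarboxylase DDC, so they could make it from host 5-hydroxytryptophan (5-HTP), which your medium lacks.

Knock out DDC in the same parental line and graft all three lines side by side. In dishes, give each vehicle or a harmless dose of 5-HTP, then measure serotonin. If only the DDC knockout weakens motility and fails to convert 5-HTP, host precursor is probably feeding the pathway. DDC makes other amines too, so measure serotonin in the grafts. For now, you have shown only that TPH1 is dispensable.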